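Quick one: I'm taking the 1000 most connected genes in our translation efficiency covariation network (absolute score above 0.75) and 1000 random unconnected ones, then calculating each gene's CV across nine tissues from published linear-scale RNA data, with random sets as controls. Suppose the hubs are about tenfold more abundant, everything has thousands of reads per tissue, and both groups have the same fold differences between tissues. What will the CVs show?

Let's start with the definition: CV is the standard deviation divided by the mean. If we multiply a gene's nine tissue values by ten, both quantities rise tenfold and the ratio stays put. On a linear scale, the same pattern of fold differences gives us the same CV at any abundance.

We might still worry that the less abundant genes carry more counting noise, which would make the hubs look more uniform. So let's size that. Poisson noise adds roughly one over the read count to the squared CV. At 2,000 reads it amounts to about 2.2% on its own, and at 20,000 about 0.7%. If we take an illustrative true tissue CV of 0.5, we would measure about 0.5005 for the unconnected genes and 0.50005 for the hubs. Even at a true CV of 0.1, we get only about 0.102 against 0.100. We would need counts down in the tens, or genes that barely vary between tissues, for this to matter, and thousands of reads puts us well clear of the low-count problem.

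We should therefore see essentially overlapping CV distributions, with nearly identical medians for hubs and unconnected genes, and the random control sets in the same place if they share those fold differences. The tenfold abundance gap will not create an apparent difference in tissue specificity. If the real data show a substantial CV gap, we should read it as the groups differing in their relative variation across tissues.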